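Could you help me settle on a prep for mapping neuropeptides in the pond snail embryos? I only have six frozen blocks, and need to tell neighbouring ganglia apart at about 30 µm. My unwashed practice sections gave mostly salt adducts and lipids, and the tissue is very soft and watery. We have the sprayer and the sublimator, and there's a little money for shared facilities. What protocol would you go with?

I would use a short ethanol wash, critical point drying and a fairly dry matrix spray. Washing tackles the lipids and some of the salt, while critical point drying reduces cracking by avoiding the surface tension of evaporating solvent, which acts under nitrogen and in a desiccator alike. Prove it on practice material first, because small neuropeptides can wash out and snail embryos may not need the dryer.

- Equilibrate the block at about −20 °C and cut at 10 to 12 µm onto polylysine-coated ITO. Thaw-mount quickly, vacuum dry for 20 minutes and keep alternate sections for staining.
- Wash in cold 70% ethanol for 15 to 30 seconds, 95% for 30 seconds, then absolute ethanol twice for 30 seconds, without agitation.
- Take the slides, still submerged, into an electron microscopy facility's critical point dryer. This is where I would spend the money. Check the holder size beforehand and wash there to avoid a long soak.
- Spray CHCA at 5 mg/mL in 50% acetonitrile with 0.1% TFA. On a heated sprayer, start near 75 °C, 0.05 mL/min and eight passes, drying between them.
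- Acquire in positive reflector mode over roughly m/z 500 to 4000. Use 15 µm pixels with a matching laser spot if signal allows, since resolving 30 µm needs at least two pixels across that distance.

For the pilot, compare neighbouring sections unwashed, washed and air-dried, and washed and critical point dried. If air drying preserves the ganglia, skip the facility. Adult snail ganglia make a useful positive control, with FMRFamide near m/z 599.3, and help distinguish a failed prep from low embryonic abundance.

If peptides vanish after washing, shorten the 70% step, or replace the ethanol series with 10 seconds in ice-cold 150 mM ammonium acetate and 30 seconds in pure isopropanol, loading the dryer straight from isopropanol. If salt adducts persist, try a few seconds in cold ammonium formate before the ethanol, watching for losses. Switch to sublimed DHB or CHCA with brief, controlled rehydration only if spraying blurs neighbouring ganglia, as sublimation usually extracts peptides less well. For CHCA, start at about 0.2 mg/cm², then 225 seconds at 85 °C in a humidity chamber with 1 mL of 5% acetic acid, checking for peptide spread.

Commit one block first, and section it completely in one sitting, numbering the sections so that you can find the ganglia from the stained series.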